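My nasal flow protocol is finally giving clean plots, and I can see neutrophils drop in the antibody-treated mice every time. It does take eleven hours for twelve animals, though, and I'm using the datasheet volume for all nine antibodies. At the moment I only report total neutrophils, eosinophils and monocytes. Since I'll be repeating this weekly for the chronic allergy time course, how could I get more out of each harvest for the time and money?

Titrate the antibodies first, since many work at a quarter of the datasheet amount or less. Run five or six twofold dilutions on pooled, digested nasal cells at your usual cell number and volume, and choose the lowest amount near maximal separation.

For time, stain in a 96-well plate with one master mix, digest in parallel, and get a second person for dissection if possible. Fixing after staining, typically in 2% formaldehyde for 15 to 20 minutes, lets you acquire next morning. Compare fresh and fixed halves once, watching the tandem dyes.

Then get more from the same cells. Add counting beads for absolute numbers, and report Siglec-F positive and negative neutrophils separately at every time point, since you probably already stain Siglec-F for eosinophils. Over weeks, anti-Ly6G plus secondary can remove the positive subset more consistently, so a falling total can hide a population that persists. This may not hold in your model, so check treated against isotype mice, setting the split with a fluorescence-minus-one control. Stain Ly6G intracellularly, because a depleting anti-Ly6G masks it on the surface and Siglec-F positive neutrophils could then pass for eosinophils.

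Mine your existing files for CD11b intensity and Ly6C high and low monocytes too, if those markers are present. If you add one thing, make it CD3 and CD4 for the T cell response.

Bank serum for IgE and nasal lavage for cytokines at each harvest, and assay them together at the end. Keep half the nose for histology if cell yield allows.

Lock the protocol before the first time point. If weekly resolution isn't essential, harvesting at baseline, early, peak and late stages saves the most of all.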